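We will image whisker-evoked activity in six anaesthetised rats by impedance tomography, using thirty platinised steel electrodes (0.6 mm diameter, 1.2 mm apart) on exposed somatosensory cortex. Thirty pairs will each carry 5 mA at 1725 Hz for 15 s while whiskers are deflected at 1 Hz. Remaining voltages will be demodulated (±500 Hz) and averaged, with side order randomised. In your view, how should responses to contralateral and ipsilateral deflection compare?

Let's begin with the physiology. Whisker input crosses to the opposite barrel cortex, where opening ion channels lower the impedance by a small fraction of a percent. To see that, we need a measuring current that leaves the neurons undisturbed.

So we check the dose. A 0.6 mm disc has an area of about 0.0028 cm², so 5 mA gives about 1.8 A/cm². Taking cortical conductivity as roughly 0.3 S/m, we get a field of a few thousand volts per metre a millimetre away. Each half-cycle lasts 0.29 ms and delivers roughly 1 µC, or over 300 µC/cm².

Could the carrier frequency protect us? Membranes filter it somewhat, but 0.29 ms is an ordinary stimulating pulse width, and we are far above excitation threshold. Over 15 seconds we should expect driven firing, conduction block and possibly seizures or spreading depolarisation. Tens of milliwatts at each contact also threaten thermal injury. Platinising lowers the interface impedance but leaves the tissue field unchanged. Averaging and randomising sides cannot recover a response that the current has disrupted.

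As written, then, we should not expect a trustworthy contralateral versus ipsilateral contrast. Both will probably show suppressed or distorted responses amid drift, worsening with successive injections. We should reduce the current about a hundredfold, to around 50 µA, checking whether 5 mA is a unit error, and confirm that evoked potentials match with the current on and off. We would then expect a focal impedance decrease roughly 10–20 ms after contralateral deflection, with a much weaker or undetectable ipsilateral response.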